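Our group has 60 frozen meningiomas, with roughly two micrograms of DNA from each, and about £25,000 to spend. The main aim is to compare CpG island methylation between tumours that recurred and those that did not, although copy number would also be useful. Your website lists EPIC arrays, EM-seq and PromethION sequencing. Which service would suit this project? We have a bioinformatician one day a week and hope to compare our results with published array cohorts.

I'd choose EPIC arrays. They cover most CpG islands, give broad copy number profiles, compare directly with published meningioma cohorts, and are manageable on one bioinformatics day a week. They need only 250 to 500 ng of DNA, and 60 should usually fit your budget, subject to a quote.

Randomise recurrent and non-recurrent tumours across chips, and account for grade, extent of resection and follow-up time. Use sesame or minfi for processing and conumee2 for copy number, restricting comparisons with older arrays to shared probes.

EM-seq is better if you need CpGs beyond the array, and PromethION if structural variants or allele-specific methylation matter. At useful depth, either would probably exceed your budget and analysis time, so save the remaining DNA for following up a subset.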